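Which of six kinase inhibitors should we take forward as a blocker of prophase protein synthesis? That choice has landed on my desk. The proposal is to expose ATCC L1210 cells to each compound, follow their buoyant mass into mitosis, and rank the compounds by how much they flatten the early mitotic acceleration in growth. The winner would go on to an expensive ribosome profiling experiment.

My worry is that a compound could win without touching a ribosome. Swelling contributes to this acceleration in ATCC L1210 cells. EIPA, which inhibits swelling, removes the extra accumulation while protein synthesis carries on unchanged, so it would look like an excellent hit. The real prophase increase in translation does not rescue the ranking.

I will include 10 µM EIPA as a reference, starting 1–4 hours before mitosis and leaving it on. For vehicle, EIPA and each compound, I need peak early mitotic and late G2 mass rates, volume measurements, and a mitotic entry marker that does not rely on size. Alongside these, I will pulse freely cycling cells with O-propargyl-puromycin for 10 minutes and compare prophase with G2. The EIPA reference should lose its swelling and its mass peak while keeping its G2 growth and translation.

Mass effects and translation effects get separate columns. If a compound flattens the peak but spares labelling, I will drop it from this project. I will send forward whichever most clearly lowers prophase labelling while sparing G2, and book no profiling if none does.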